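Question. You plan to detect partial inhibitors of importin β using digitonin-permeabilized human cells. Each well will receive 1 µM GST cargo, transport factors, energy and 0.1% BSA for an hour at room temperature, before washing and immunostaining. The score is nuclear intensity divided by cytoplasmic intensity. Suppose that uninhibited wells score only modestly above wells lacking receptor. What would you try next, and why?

Model answer. The assay assumes that material along a molecule's route lets it pass freely. However, abundant material can detain dilute molecules through many individually weak interactions. Nicotine from successive heated-tobacco sticks, for example, can reach an analyser late and diminished, probably because deposits along the sampling line absorb it.

Here the route runs through cytoplasmic remnants, which retain cargo despite washing. Because their signal is the divisor, healthy import scores poorly. The narrowed range could conceal partial inhibitors, or suggest wrongly that the transport factors are inactive.

I would add 0.01% Triton X-100 to the mix. This suppresses cargo sticking slightly better than 1% BSA, itself ten times the planned amount. At this dose, below the critical micelle concentration, nuclei continue to accumulate cargo and exclude antibodies.

Since support comes from just one cargo and cell line, I would compare it with 1% BSA and no blocker, and verify integrity. With no permeabilization during staining, PARP antibody should label nuclei after 0.25% Triton but not after 0.01%. I would also test exclusion of a cargo-sized dextran, and confirm that import still requires receptor and energy before screening.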